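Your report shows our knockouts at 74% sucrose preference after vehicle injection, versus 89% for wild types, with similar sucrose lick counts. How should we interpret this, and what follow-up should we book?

The knockouts appear to be drinking more water, so we would not call this anhedonia yet. If preference is calculated from licks, 89% means about 12 water licks per 100 sucrose licks, while 74% means about 35. With similar sucrose counts, that is nearly three times as much licking at the water spout.

The leading explanations are greater thirst and a stronger response to the injection. Thirst is especially likely if the mice were water restricted or the gene affects kidney function or glucose handling. An unfamiliar intraperitoneal injection just before a short test, even of saline, can raise water drinking while sparing sucrose, though whether your knockouts are more susceptible needs testing. Next is a side habit or more switching between spouts. A leaking spout or false sensor counts could also do it. We would first check the existing data for each mouse, comparing licks with bottle weight loss and seeing whether the extra water licks follow one side, one chamber or a couple of animals. If uninjected baseline days show the same gap, the injection is not the cause.

Book a repeat two-bottle test with lick recording, without water restriction, comparing four uninjected sessions with subsequent vehicle sessions on consecutive days. Alternate the sucrose side, and habituate the mice to handling first. Around 10 to 12 sex-matched littermates per genotype is a reasonable start. Before that, add three days of home-cage water intake, food intake and body weight. Higher water intake there would point to thirst and justify urine osmolality and blood glucose measurements. A gap appearing only after vehicle would suggest sensitivity to the injection or the vehicle itself. Handling or spaced injections may not remove that response, so continue daily vehicle until water intake on injected days is back in its uninjected range, say for three sessions running. Allow about two weeks.

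If the gap persists after habituation with normal home-cage water intake, book a brief-access sucrose concentration series, roughly 0.5 to 16%, and lick cluster analysis. Smaller clusters and a flatter concentration response would support reduced palatability or taste sensitivity. Progressive ratio testing is the better addition if your question is willingness to work for reward. For any drug study meanwhile, compare each genotype with its own habituated vehicle result and report sucrose and water separately.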